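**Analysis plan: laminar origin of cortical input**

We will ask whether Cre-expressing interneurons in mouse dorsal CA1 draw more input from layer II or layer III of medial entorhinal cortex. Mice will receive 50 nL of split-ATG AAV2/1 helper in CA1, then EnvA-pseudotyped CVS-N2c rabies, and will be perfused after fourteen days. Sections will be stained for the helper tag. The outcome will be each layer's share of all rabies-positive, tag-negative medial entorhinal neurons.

Rabies labels up to about 20 cells near this kind of injection even without Cre, and their lack of clear tag staining makes them resemble inputs. Conclusions from small local counts therefore have to survive subtraction of the highest matched no-Cre count. Our numerator and denominator, however, both come from medial entorhinal cortex, which remains free of that background. The planned tag stain will screen for any entorhinal starters. We will therefore calculate each layer's share from the raw counts and compare the layers across mice with no subtraction.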